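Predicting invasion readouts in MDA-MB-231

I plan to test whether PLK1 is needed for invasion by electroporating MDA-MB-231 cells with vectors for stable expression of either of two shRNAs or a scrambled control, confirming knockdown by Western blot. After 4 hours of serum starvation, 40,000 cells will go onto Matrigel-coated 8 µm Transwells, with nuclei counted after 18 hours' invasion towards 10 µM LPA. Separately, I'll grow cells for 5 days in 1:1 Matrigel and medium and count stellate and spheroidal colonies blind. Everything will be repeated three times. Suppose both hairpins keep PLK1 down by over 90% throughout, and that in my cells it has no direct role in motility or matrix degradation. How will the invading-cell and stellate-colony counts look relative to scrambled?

Let's walk the cells through each step. Electroporation and any selection drug stress both groups, so scrambled cells largely cover those effects. The hairpins do something extra, though. PLK1 is essential for building a bipolar spindle and completing mitosis. With over 90% gone, we expect many MDA-MB-231 cells to round up, arrest and die. Stable selection would normally favour escapers, but if knockdown really holds, we have a failing population. Both hairpins will agree because this effect is on target, and the blot won't reveal it.

Four hours without serum will not stop these cells cycling, and may add stress. Harvesting and washing discard loose mitotic cells, while our count of 40,000 can include others already destined to arrest. LPA supplies growth and survival signals as well as attraction, but cannot replace PLK1. Eighteen hours is a large part of a cell cycle, so many cells will reach mitosis on the filter and stop crawling. The Matrigel and 8 µm pores also hinder enlarged cells left by failed division. Finally, counting nuclei includes any control cells that divided after crossing.

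In the five-day culture, Matrigel supports growth as well as invasion. Controls divide several times and build multicellular branches, while depleted cells mostly remain single, form small round clusters or die. We could easily score those clusters as noninvasive spheroids. Ordinary handling effects should be small beside this loss of division and survival.

So both counts will fall relative to scrambled, with substantially fewer invading cells and probably very few stellate colonies, even though PLK1 has no direct invasive role. To separate the effects, we should use brief inducible depletion or acute inhibition in cells held outside mitosis, with equally arrested controls. We should also measure viable cell number and mitotic fraction in parallel, and track the movement of living interphase cells.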